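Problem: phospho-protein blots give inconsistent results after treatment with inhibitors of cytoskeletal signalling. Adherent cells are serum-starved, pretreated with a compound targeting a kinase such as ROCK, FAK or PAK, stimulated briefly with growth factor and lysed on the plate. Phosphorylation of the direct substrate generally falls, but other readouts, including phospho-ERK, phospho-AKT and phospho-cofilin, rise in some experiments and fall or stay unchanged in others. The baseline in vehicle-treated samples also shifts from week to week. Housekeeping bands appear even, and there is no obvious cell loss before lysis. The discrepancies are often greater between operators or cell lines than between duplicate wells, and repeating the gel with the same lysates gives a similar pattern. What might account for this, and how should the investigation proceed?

The likeliest cause is variable cell state and handling, amplified by pathway feedback. Reproducible repeat gels place the problem before electrophoresis.

- Density, starvation and serum lot shift baselines. Standardise these and passage range, using about 70% confluence and four hours' starvation.
- Timing and handling matter because ERK and AKT respond within minutes, even to medium changes. Add prewarmed concentrates, stagger wells and lyse immediately with fresh phosphatase inhibitors.
- Feedback and off-target effects vary between lines. Shorten pretreatment to 30 minutes and confirm with an unrelated inhibitor.

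Have two operators treat plates from one seeding, with vehicle or inhibitor and 0, 5, 15 and 30 minutes' stimulation. Blot together, normalising to each total protein. Disagreement implicates handling, while agreement points to culture history. Reproducible differences between lines are probably biological. For example, PAK inhibitors can raise phospho-AKT in fibroblasts yet lower it in some cancer lines, though this varies between labs, so establish the direction in each line.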